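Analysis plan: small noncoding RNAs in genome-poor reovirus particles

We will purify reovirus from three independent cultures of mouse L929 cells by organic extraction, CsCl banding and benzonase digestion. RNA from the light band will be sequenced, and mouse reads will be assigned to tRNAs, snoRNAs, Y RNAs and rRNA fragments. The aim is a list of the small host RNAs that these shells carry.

A list ranked by read count would credit the shells with RNA that may be there without them. After this purification, uninfected L929 cells yield host reads at the light-band position despite having no capsids. We will therefore define candidates by enrichment over that fraction.

1. Each replicate will pair 2 × 10^8 infected cells with 2 × 10^8 uninfected cells, processed identically. We will draw 250 µL from the uninfected gradient at the band's position and prepare its library the same way. Every call depends on this mock.

2. In edgeR, we will retain genes exceeding 1 count per million (CPM) in at least two samples. Candidates must show adjusted p < 0.01, at least eightfold enrichment over mock, and mean log2 CPM above 0.5 across light-band samples.

3. We will confirm enrichment by RT-qPCR on equal volumes of band and mock.

4. Background peculiar to infection could pass these filters, so we will sequence total RNA from both cultures at harvest to see whether candidates are merely induced.

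5. We will assess rRNA separately. There is a reovirus strain whose light band is rich in 18S reads without significant enrichment over mock. That rRNA probably co-purifies independently of capsids, but sequencing measures proportions and can overlook indiscriminate packaging. To compare amounts, we will digest equal volumes of dialysed band and mock, from equal cell numbers, with 1 U/µL benzonase for 1 h at 37 °C. We will stop with EDTA, add a recovery spike at extraction, and run 18S RT-qPCR with an extraction blank and no-RT controls. A mock far above the blank and within two cycles of the band means background can explain much of the rRNA. Any other result leaves it unexplained, and enclosure would need its own test.

We will report confirmed, enriched small RNAs as candidate cargo, and will describe rRNA fragments as packaged only with direct evidence that they are inside.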